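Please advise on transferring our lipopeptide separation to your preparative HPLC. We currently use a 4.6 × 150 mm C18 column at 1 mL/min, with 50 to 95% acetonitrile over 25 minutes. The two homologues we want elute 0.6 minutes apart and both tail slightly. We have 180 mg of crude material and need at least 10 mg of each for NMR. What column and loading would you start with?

I would start with a 21.2 × 150 mm, 5 µm C18 column, ideally with the same packing as yours, at 21 mL/min and 5 mg per injection. Your peaks are only about 1% acetonitrile apart, so flatten the gradient first.

1. On your analytical column, try 0.3% per minute across a 10% window, starting about 8% below the elution composition (corrected for dwell and dead time). Add 0.1% TFA to both solvents if the compounds tolerate it, as this often reduces tailing.
2. Inject about 0.25 mg there to mimic the preparative load, and check the peak areas. You need roughly 15 mg of each homologue in the crude to allow for losses.
3. Dissolve the crude at about 20 mg/mL in methanol or DMSO, adding as much water as it tolerates, and centrifuge. Keep injections below about 0.75 mL.
4. Transfer the gradient, adjusting for our dwell volume, and increase to 10 to 15 mg if resolution holds. Expect 12 to 18 runs.
5. Monitor at 214 nm and collect 10-second fractions. Check them before pooling, especially the second peak, which catches the first one's tail. Rerun the overlap.

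A 10 mm column at 4.7 mL/min also works, with about a quarter of the load. If the pair still overlaps, try methanol or a phenyl-hexyl phase.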